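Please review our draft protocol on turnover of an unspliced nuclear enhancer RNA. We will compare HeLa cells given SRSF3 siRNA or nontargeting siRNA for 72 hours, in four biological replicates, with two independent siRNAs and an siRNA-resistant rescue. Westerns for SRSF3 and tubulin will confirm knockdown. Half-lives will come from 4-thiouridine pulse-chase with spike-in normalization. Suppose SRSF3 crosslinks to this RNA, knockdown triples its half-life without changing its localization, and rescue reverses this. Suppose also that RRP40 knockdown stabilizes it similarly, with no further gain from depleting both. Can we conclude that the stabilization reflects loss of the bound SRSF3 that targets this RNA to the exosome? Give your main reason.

The claim has two parts: that SRSF3 promotes exosome-dependent decay of this RNA, and that it does so while bound to the RNA. Two siRNAs and a resistant rescue make off-target effects unlikely. A spike-in-normalized pulse-chase separates decay from synthesis, and unchanged localization argues against escape into another compartment. Because the RNA is unspliced, a change in its own splicing is not an explanation either. The lack of additivity with RRP40 depletion is consistent with a shared pathway, provided the assay could have resolved a longer half-life.

However, sharing a pathway does not establish where SRSF3 acts within it. SRSF3 controls the splicing, processing and export of many messenger RNAs, and 72 hours allows ample time for their protein products to change. If depletion reduced an exosome subunit, the helicase MTR4 or a component of the NEXT or PAXT adaptors, this enhancer RNA could be stabilized without its bound SRSF3 playing any part. Rescue would restore the affected factor and reverse the stabilization. RRP40 depletion would add nothing because the pathway was already impaired. Westerns for SRSF3 and tubulin would look exactly as expected. Crosslinking does not resolve the ambiguity, since it demonstrates contact, and an abundant RNA-binding protein contacts many transcripts whose decay it does not control.

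Separating the explanations requires removing SRSF3 from this RNA while leaving the rest of the cell supplied with it. The appropriate addition is a binding-site mutant, with loss of crosslinking confirmed. Direct targeting predicts that the mutant will be more stable in otherwise normal cells and gain little further stability from SRSF3 knockdown.

As drafted, the protocol cannot support the conclusion, mainly because prolonged SRSF3 depletion could indirectly impair nuclear exosome function and reproduce every result. It would show that turnover depends on SRSF3, with a substantial risk of misattributing that dependence to the bound protein.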